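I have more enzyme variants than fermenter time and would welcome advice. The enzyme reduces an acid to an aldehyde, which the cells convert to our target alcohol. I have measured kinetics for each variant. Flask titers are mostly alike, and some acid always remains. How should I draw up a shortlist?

Include the slowest variant that grows normally and roughly matches wild-type flask titer, however much acid it leaves. At fermenter flux, fast enzymes can build up aldehyde that injures cells or reverts to acid, so choosing by speed may discard your best strain.

Estimate activities with v = kcat × S/(Km + S) over plausible substrate levels. Alongside that slow variant, run wild type, your best flask producer, and one filling the biggest activity gap. Compare growth, acid and product over time. Evidence favoring slow variants is limited, so replicate whichever wins.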